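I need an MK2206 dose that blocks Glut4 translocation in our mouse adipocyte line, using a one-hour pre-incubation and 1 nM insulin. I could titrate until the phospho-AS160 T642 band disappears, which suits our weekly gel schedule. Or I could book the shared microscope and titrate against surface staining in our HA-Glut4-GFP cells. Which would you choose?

Your first option judges an outcome by a signal upstream of it. Such signals can outlast the outcome, since finishing takes more than starting. Bacterial geneticists meet a similar gap when a gene with a lengthened repeat stays in frame, yet for unknown reasons yields no detectable enzyme activity. In your case, a lingering band would make a sufficient dose look weak, and you would climb to concentrations where off-target effects are likelier.

So book the microscope. MK2206 can shut down translocation while only partly lowering T642 phosphorylation. We don't know why, and labs disagree, so run one blot alongside to see whether your cells behave this way. Test vehicle and half-log steps from 0.01 to 10 µM, each with and without insulin. Measure surface HA over GFP in about 50 unpermeabilized cells per condition, in three experiments. Keep the lowest dose that brings translocation back to basal, likely near 1 µM, and check that cells expressing resistant Akt2-W80A respond normally at it.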